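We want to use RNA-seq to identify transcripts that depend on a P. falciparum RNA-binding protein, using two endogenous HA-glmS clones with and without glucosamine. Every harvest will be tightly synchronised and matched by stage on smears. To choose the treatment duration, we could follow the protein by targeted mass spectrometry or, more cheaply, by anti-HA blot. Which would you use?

Stage differences are the usual hazard in parasite transcriptomics, but your matched harvests cover that. The less obvious weakness is that both sides of your contrast carry the same edit. When an edit has an effect of its own, switching the gene down may largely undo that effect, while looking just like a loss of function.

If your untreated clones contain surplus binding protein, the transcripts that change could be those recovering from the excess. You would list them as requiring the protein, though it had never been in short supply.

Choose mass spectrometry, since native peptides can also be measured in the unmodified parent. Inserting HA-glmS can raise expression enough that a 70% knockdown leaves nearly wild-type levels. Why, and at how many loci, remains unknown. Measure parent and clones with and without glucosamine in at least three biological replicates, and pick a duration that takes the protein well below the untreated parent's level. Then sequence all four arms. Transcripts that are abnormal in untreated clones and recover with treatment suggest overexpression. Your better candidates are those that depart from parental values as the protein becomes scarce, while holding steady in the treated parent.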